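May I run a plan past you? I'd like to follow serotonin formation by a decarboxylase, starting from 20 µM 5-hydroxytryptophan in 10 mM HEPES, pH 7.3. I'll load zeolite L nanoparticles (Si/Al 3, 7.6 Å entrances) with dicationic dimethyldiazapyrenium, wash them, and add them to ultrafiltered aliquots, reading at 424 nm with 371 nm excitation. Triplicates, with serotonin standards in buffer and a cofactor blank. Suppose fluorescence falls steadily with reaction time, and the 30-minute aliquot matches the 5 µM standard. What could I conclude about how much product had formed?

The main question is whether leftover 5-hydroxytryptophan also quenches the dye, since it shares serotonin's electron-rich ring and is absent from your standards. At about 15 µM, it would need to be roughly a tenth as effective as serotonin to bias the result by 30%. However, these negatively charged channels strongly favour cations. Serotonin is positively charged at pH 7.3, whereas the substrate is a zwitterion whose carboxylate disfavours entry, and dilute HEPES supplies few competing cations. Substrate interference should therefore be small, as your time-zero aliquot can confirm.

Pyridoxal phosphate absorbs near both wavelengths and could dim the signal, but at ordinary micromolar levels this is a small, essentially constant offset that your cofactor blank covers. It would not explain a steady decline, and ultrafiltration removes the enzyme as a source of interference or continued reaction.

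You could conclude that roughly 5 µM serotonin had formed by 30 minutes, assuming that aliquots and standards were diluted alike and that 5 µM lies on the sloping part of your calibration curve. That is about 25% conversion, at an average rate of roughly 0.17 µM per minute.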